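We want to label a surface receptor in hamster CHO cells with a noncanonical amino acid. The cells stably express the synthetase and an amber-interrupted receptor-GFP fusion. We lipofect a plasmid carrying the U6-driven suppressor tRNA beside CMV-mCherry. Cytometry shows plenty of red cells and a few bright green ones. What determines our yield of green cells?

Green requires both delivery and sufficient tRNA, so green fraction = delivered fraction × probability of suppression given delivery. Red estimates only the first factor, and green brightness describes only the successes. Both can look normal while a strong neighboring Pol II cassette, tandem or convergent, cuts the second, Pol III-dependent factor severalfold, leaving under 2% green at 20 hours. Therefore, move mCherry to another plasmid and compare green cells divided by all live cells at equal tRNA plasmid copies. That check matters because the limited evidence comes from human cells.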